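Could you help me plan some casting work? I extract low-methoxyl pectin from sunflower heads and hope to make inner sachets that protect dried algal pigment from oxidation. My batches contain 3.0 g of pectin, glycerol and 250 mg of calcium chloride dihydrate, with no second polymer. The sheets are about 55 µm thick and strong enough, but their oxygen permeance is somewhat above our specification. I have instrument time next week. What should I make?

Make the same sheets with 318 mg of anhydrous calcium propionate in place of the chloride. The conversion is 1.27 g per gram of dihydrate, which preserves your 1.7 mmol of calcium. Calcium acetate monohydrate, at 299 mg, is the second choice, since propionate has the advantage of discouraging mold.

Chloride can push a casting solution down to pectin's pKa, around 3.5, leaving half the carboxyl groups protonated and unavailable for calcium bridges. The other two salts are mild bases and typically lift it to 4.4–4.8. The additional carboxylates are the likely reason their films admit less oxygen. Simply raising your chloride dose would leave the acidity and risk cracking.

On the first day, dissolve the pectin in 75 mL of water at 80 °C, add your normal amount of glycerol, and bring it to 75 °C. Dissolve the propionate in another 25 mL and trickle it in while stirring hard. Keep stirring at that temperature for half an hour. Prepare your existing recipe alongside it as the control.

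Once both reach room temperature, take their pH. The new batch should read about 4.4–5.0. If it remains near 3.5, much of the pectin is still protonated, so check the weighing and look for leftover extraction acid.

The propionate mixture may be 1.5–2 times as viscous. If it will not level, draw it down with a blade set to about 1.2 mm. Give both batches 18 hours at 40 °C.

When they are dry, test several sheets of each at the humidity the sachets will meet. Multiply each permeance by that sheet's thickness, so that a thicker casting cannot pass for a better material.

Let this comparison decide, because the improvement has not appeared in every lab. Glycerol and moisture both weaken the barrier and may alter the benefit, and your pigment will still need a moisture-proof outer pack.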